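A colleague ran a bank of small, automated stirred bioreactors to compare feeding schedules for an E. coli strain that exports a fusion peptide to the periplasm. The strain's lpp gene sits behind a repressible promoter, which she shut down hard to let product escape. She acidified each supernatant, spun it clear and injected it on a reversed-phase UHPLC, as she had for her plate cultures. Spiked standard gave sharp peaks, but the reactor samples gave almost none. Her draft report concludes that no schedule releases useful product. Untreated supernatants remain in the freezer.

The conclusion should wait until she has run those supernatants on an SDS gel. Strongly Lpp-depleted cells in stirred reactors shed outer membrane vesicles, which probably enclose the peptide and resist acid extraction. The assay can then miss nearly all the product, and a faster column cannot recover what sample preparation discarded.

Neither reassurance settles this. Her spike was free peptide, so it never tested extraction from vesicles. Plate samples can assay correctly while reactor samples fail, possibly because extra magnesium and calcium in reactor medium stabilize vesicles.

I recommend these steps.

1. Use supernatant from which only the cells have been pelleted. Avoid acid precipitation, filtration and ultracentrifugation.
2. Heat it in SDS sample buffer and run several dilutions on a 10–20% Tricine gel. Put a purified peptide dilution series on every gel, and include a sample from before product induction to reveal comigrating host proteins.
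3. Stain with Coomassie and measure only the intact band, within the standards' linear range.
4. Divide micrograms in the band by microliters of original supernatant loaded to obtain g/L. Multiply by the liquid volume fraction for titer per liter of broth.
5. Compare UHPLC and gel on the same early, middle and late samples. Adopt UHPLC only if they agree within replicate error throughout. If a clear band accompanies a tiny peak, report the gel estimate, confirming any doubtful band by immunoblot or mass spectrometry.
6. Repeat the comparison after changing medium, scale, knockdown strength or extraction. Even urea cannot be assumed to open vesicles.

To investigate a mismatch, she can blot for OmpA against an undepleted control and estimate lysis from extracellular DNA. Elevated OmpA with little lysis suggests vesicles, which electron microscopy can confirm.

Enclosure remains an inference, and the evidence covers one peptide in one host. Her report should also say that densitometry is less precise than chromatography and may count product that purification cannot recover.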